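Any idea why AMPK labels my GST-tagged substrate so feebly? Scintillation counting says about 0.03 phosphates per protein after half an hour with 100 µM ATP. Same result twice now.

My first suspect is poorly activated AMPK. Run 100 to 200 µM SAMS peptide alongside your protein for 10 minutes at 30 °C and count it on phosphocellulose paper. Weak SAMS labeling points to the enzyme or assay, while strong labeling points to your substrate.

1. The kinase may lack Thr172 phosphorylation. Bacterial AMPK is nearly inactive without it, and active preps can lose it. Check by phospho-Thr172 blot, then activate with CaMKK2 (plus calcium and calmodulin) or the LKB1 complex and MgATP for 30 minutes, or buy active heterotrimer. Include a control with only the upstream kinase and substrate.

2. The reaction may be too gentle. Protein substrates are often much slower than peptides. Try 50 to 100 nM AMPK, 2 µM substrate, 200 µM ATP, 200 µM AMP, 5 mM magnesium chloride and 1 mM DTT in HEPES at pH 7.4, sampling at 15, 30, 60 and 120 minutes. If labeling keeps climbing, use more enzyme or time.

3. The site may be inaccessible. A low plateau that fresh kinase doesn't lift suggests that most molecules are aggregated, misfolded or clipped. Check by gel and size exclusion, then try cleaving off GST or using a shorter fragment of roughly 120 residues around the site, even if that cuts into a domain. A short piece can label well when a longer one folds poorly in bacteria. It can also expose a normally buried site, so confirm any hit in full-length protein from cells.

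4. The calculation may be underestimating incorporation. Count an aliquot of the actual ATP mix to get cpm per pmol, and measure full-length substrate against BSA on a gel, because free GST inflates total protein.

5. The protein may simply be a poor substrate. AMPK prefers a basic residue three or four positions before the site, with hydrophobic residues five before and four after. If a candidate site also labels poorly as a peptide, I'd doubt it is a direct target.

Run some of the next reaction on a gel for autoradiography, with GST-only and no-substrate controls. At 0.03 phosphates per protein, AMPK autophosphorylation could account for much of your signal, and its roughly 63 kDa alpha subunit can overlap a GST fusion.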